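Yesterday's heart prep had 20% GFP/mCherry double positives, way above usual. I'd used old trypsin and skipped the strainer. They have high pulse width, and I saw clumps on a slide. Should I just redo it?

Yes, redo it with fresh trypsin and the strainer. High pulse width and visible clumps mean those double positives are almost certainly green and red cells stuck together after an incomplete digest.

Use your usual digestion time and temperature, pipetting gently every five minutes, and check a drop on a slide before quenching. If clusters remain, give it another few minutes. Resuspend in cold calcium- and magnesium-free buffer with 1 to 2% serum and 2 mM EDTA, then pass it through a 35 to 40 micron strainer just before sorting. Wet the mesh first and rinse it afterward so you lose fewer cells. Gate live singlets before looking at color, and the double positives should return to their usual level. If you get stringy clumps, that is DNA from dead cells, so pipette more gently and use DNase with magnesium before the EDTA step.

Yesterday's file may still serve for a rough look after strict singlet gating, although the proportions could be biased. I wouldn't use the sorted cells for anything that depends on purity, such as sequencing.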